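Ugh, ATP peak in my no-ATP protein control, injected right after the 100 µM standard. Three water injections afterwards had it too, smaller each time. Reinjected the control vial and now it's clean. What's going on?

That's carryover from the 100 µM standard. The shrinking peaks in water are the classic pattern, and the clean reinjection shows that your control is fine. ATP most likely lingered on the needle, needle seat or injection valve, since it sticks to stainless steel.

For the next run:

1. Inject controls and low samples first, and run standards from low to high. Follow the top standard with at least four blanks for now, since three still showed ATP.

2. Turn on or lengthen the needle wash, using something mostly aqueous, such as 10% methanol. ATP dissolves poorly in strong organic washes.

3. Use mobile phase for blanks. If your method already uses phosphate, that displaces ATP from metal better than water does, but keep it out of a mass spectrometer.

4. Lower the top standard if your samples are well below 100 µM.

Check the fix with your top standard followed by a blank, aiming for a peak below 20% of your lowest standard. If it persists, repeat the standard and then run the method with the injector bypassed. A clean trace points to the needle seat or rotor seal, which may need replacing, while a peak means the column needs a longer wash.

Use the clean control result, and reinject any low samples that closely followed a high one.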